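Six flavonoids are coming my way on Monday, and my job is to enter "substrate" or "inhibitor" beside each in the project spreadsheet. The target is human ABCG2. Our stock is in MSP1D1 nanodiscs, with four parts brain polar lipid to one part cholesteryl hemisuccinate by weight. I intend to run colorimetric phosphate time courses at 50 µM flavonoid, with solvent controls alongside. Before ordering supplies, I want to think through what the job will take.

The entry I could most easily get wrong is "inhibitor." In exactly these discs, 50 µM topotecan reduces hydrolysis, even though it is transported and stimulates the same protein in liposomes. I can't say whether a flavonoid will do that, so a drop only earns it more experiments.

I'll begin by characterizing two independent disc reconstitutions with solvent, Ko143, 50 µM estrone-3-sulfate (E1S) and a topotecan series that includes 50 µM. No response to Ko143 means I fix the prep. If Ko143 inhibits and both substrates stimulate, the discs can serve as a first pass, backed by transport measurements. What I expect is E1S up and topotecan down. A lower or flat topotecan rate won't explain itself, but it will send my classification work to liposomes.

So I need to order cholesterol and more brain polar lipid. I'll mix lipid and cholesterol 4:1 and reconstitute at 100:1 lipid to protein, both by weight. This recipe works, though nothing says it's the best.

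Then I'll assay the vesicles with and without 50 µM flavonoid, at 37 °C with 2 mM ATP and 10 mM MgCl₂. I must compare vesicles with drug-free vesicles. Discs idle so fast that even their reduced rate can exceed a stimulated vesicle rate.

Last comes uptake, plus and minus ATP, for which I need a way to detect each flavonoid itself. Blocking E1S uptake wouldn't prove that it gets carried. My positive control will be 50 µM E1S with tritiated tracer, 2 mM ATP and 5 mM MgCl₂, at 30 °C. A good control doesn't validate the assay for flavonoids, so I won't take empty vesicles alone as proof of no transport.

I'll add an "unresolved" option to the spreadsheet, enter "substrate" wherever uptake depends on ATP, and order the lipids and tracer today.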